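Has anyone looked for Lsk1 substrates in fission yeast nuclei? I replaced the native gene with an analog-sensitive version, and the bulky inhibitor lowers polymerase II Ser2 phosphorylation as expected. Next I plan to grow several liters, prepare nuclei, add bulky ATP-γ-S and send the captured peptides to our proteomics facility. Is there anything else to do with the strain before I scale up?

Yes, add an expression construct carrying tagged, analog-sensitive Lsk1 to that strain. Good inhibition doesn't guarantee enough labeling, and native amounts may leave real substrates invisible. Check that Lsk1 levels rise and that its cyclin, Lsc1, co-immunoprecipitates.

This advice has limited support and may not transfer to yeast, so compare both strains and wild type on a thiophosphate ester blot after alkylation. Stay with your present strain if it gives strong specific labeling and known targets. Otherwise, map with the extra copy and validate at native levels, since overexpression can create false hits.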